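Can supplying more leave you with less? Actin filaments, pushed along curved paths by motor proteins fixed to a surface, gather into rotating rings. Rings need collisions, so heavy loading seems sensible. Yet it gives fewer rings, and later, probably because crowded filaments stay locked in straight streams.

Likewise, when microbes are engineered to convert an acid to an alcohol, the fastest enzyme for the first step seems the best choice. A much slower one can yield more in a fermenter, possibly because less of a harmful aldehyde intermediate builds up. In both, the strongest setting overshoots.

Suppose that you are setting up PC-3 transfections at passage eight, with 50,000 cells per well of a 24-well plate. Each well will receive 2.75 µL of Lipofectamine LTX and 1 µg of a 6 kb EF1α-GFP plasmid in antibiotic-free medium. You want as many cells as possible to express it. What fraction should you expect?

This plan also commits to a strong setting without trying a weaker one, so any competing process that grows with it will go unseen. Plasmid dose corresponds to filament loading or enzyme speed. The counterpart of the streams and the aldehyde is probably innate DNA sensing, which suppresses expression. Expect about 40% positive, a figure easily mistaken for the line's limit.

PC-3 can reach about 70% with only 0.1 µg and the same amount of lipid. The evidence covers one reagent and one reporter, so confirm it for your construct:

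1. Prepare triplicate wells with 1, 0.5, 0.25, 0.1 and 0.05 µg of plasmid.
2. Use 2.75 µL of lipid throughout, since the higher lipid-to-DNA ratio may itself help.
3. Leave out empty vector, which is also foreign DNA and might cancel the gain.
4. Record percent positive, brightness and viable count at 24 and 48 hours.
5. Adopt the lowest dose on the plateau.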